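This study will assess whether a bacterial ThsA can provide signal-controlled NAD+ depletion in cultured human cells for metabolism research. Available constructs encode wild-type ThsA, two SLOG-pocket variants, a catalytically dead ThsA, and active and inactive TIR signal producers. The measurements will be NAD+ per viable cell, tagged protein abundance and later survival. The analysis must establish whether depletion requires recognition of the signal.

Both pocket variants will be treated as possible gain-of-function alleles until classified. The SLOG domain appears to inhibit ThsA as well as sense its ligand, so an unvalidated pocket control could deplete NAD+ unaided and make a working switch look signal-independent. Support for this concern is limited to one ortholog in leaves, so we will test it in our cells.

The first contrast will be NAD+ with each variant alone divided by NAD+ with wild type alone, sampled before cell loss at comparable protein abundance. A ratio reliably below one will indicate autoactivity, regardless of survival. Empty vector and a constitutive NADase will define the assay range.

The second contrast will compare active and inactive producers for each enzyme, at producer doses that have no effect alone. Conditions near the detection limit will be repeated at lower expression. A variant will be called signal-blind only if basal activity is not elevated and the active producer adds no depletion.

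The main conclusion will rest on wild type with active versus inactive producer. Catalytically dead ThsA will serve as the negative control for NADase activity.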